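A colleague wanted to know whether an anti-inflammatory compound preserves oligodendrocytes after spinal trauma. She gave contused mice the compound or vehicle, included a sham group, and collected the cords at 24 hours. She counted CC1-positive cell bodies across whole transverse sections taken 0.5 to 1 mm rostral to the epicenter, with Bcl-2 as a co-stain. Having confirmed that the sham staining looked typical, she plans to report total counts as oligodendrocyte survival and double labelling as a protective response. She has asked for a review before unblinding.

The whole-section totals cannot yet be read as survival. At this time and position, grey matter neurons can become CC1-positive. They would inflate the count and could hide real oligodendrocyte loss. A compound that preserved those neurons might even appear to preserve oligodendrocytes. Typical sham staining offers no protection, because the neuronal labelling arises only after injury.

The co-stain has the same weakness. If neurons make up a fraction f of CC1-positive cells, the measured Bcl-2 rate is f × N + (1 − f) × O, with N the rate in those neurons and O the rate in oligodendrocytes. Groups could differ through f alone. Support for this labelling is thin and gives no value for f, so she needs to measure it.

The essential revision is to add a nuclear lineage marker. I recommend working in this order.

1. Divide each section into grey and white matter, and compare groups at equal distances from the epicenter.
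2. Stain spare sections for CC1, Bcl-2 and NeuN. Estimate f from cells carrying both CC1 and NeuN in the grey matter of sham, vehicle and treated mice.
3. Flag large cells with large, pale nuclei as likely neurons, even where NeuN is faint, since injury can reduce that signal.
4. Count grey matter oligodendrocytes only where CC1 surrounds a SOX10-positive nucleus. Derive counts and Bcl-2 rates for each mouse, keeping confirmed oligodendrocytes and neurons apart.
5. Test whether any treatment effect remains under this definition. Her white matter counts are still usable, but a benefit there would not identify the grey matter cells.

If no spare tissue remains, she should confine conclusions about oligodendrocyte survival to white matter. The grey matter counts and Bcl-2 signal should be attributed to cells of unresolved identity, with a statement that these may be neurons.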